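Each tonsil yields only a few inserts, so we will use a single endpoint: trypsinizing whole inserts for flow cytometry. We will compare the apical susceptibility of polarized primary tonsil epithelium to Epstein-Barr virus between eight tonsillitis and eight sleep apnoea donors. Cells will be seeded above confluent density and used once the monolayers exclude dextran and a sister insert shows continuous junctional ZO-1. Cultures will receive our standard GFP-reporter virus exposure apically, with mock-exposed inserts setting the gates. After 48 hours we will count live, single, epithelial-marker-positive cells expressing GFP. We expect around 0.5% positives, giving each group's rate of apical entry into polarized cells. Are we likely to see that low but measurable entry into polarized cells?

A rate of 0.5% is countable, since 20,000 recovered cells would give about 100 positives. Mock inserts account for autofluorescence, and your singlet and epithelial gates should remove infected B cells. The harder question is whether those positives were polarized when the virus reached them.

Dextran exclusion shows that the barrier is good on average, and ZO-1 shows that junctions formed in the fields examined on another insert. Neither establishes that more than 99.5% of the exposed cells are polarized. Seeding above confluence can leave cells sitting on top of the sheet, where they cause no leak at all. Cells at the rim or beside tiny defects can also expose basolateral membrane with little effect on total dextran flux.

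These exceptions would matter little if all cells were equally susceptible. However, polarization tends to keep epithelial entry factors such as integrins and EphA2 away from the apical surface, so poorly polarized cells may be much easier to infect. If they made up 2% of the culture and a quarter became infected, you would get your entire 0.5% with no entry into polarized cells. After trypsinization, they would be live, single, epithelial and green, just like the cells you want to count.

This also affects the donor comparison. Cells from repeatedly inflamed tonsils may pile up or seal differently from sleep apnoea cells, so a difference in culture architecture could look like a difference in apical susceptibility. More donors or events would not separate the two. You need to know where the green cells sit, and you can look without sacrificing another insert.

You may therefore see around 0.5% positives, but entry into polarized cells could be far lower or undetectable, and flow alone cannot tell you. Keep the flow endpoint, but first scan each exposed insert live, including its rim, with a flow-compatible membrane stain and confocal stacks through the GFP-positive cells. Score those within intact, single-layered epithelium separately from those at edges, beside gaps or on top. Compare your groups on the first category, treating even that as an upper estimate of apical infection, because a defect present at exposure may have closed by 48 hours.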